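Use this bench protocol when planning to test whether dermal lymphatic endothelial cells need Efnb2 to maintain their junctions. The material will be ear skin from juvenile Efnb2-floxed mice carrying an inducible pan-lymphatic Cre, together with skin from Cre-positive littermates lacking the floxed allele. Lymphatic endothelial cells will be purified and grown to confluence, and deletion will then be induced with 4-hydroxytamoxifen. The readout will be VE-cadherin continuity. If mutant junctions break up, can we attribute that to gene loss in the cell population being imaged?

Induce mutant and control cultures side by side and compare them directly, because that comparison answers the question.

Attribution is harder when deletion takes place in a living mouse. In juvenile ears, removing Efnb2 from collectors and blood vessels also disorganizes the buttons of normally untargeted capillaries, probably as a consequence of collector damage. A claim about capillary cells in that setting calls for a capillary-sparing deletion. Here, the gene is removed after the cells have been purified. They have no downstream collector or neighboring blood circulation to affect them, so the ordinary culture protocol is sufficient.

1. Confirm lymphatic identity and purity with markers such as PROX1 and podoplanin. This defines the population to which the conclusion applies.

2. Plate both genotypes at the same passage and density, and let them reach confluence. Junction appearance depends on how crowded and mature a monolayer is.

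3. Give both the same 4-hydroxytamoxifen treatment, and keep vehicle wells for each. The treated controls account for drug exposure and Cre activity, while vehicle wells reveal differences between isolates.

4. Verify Efnb2 loss in parallel wells, allowing time for existing protein to turn over. Incomplete depletion could hide a requirement.

5. Fix and stain all wells together for VE-cadherin and nuclei, then image them with identical settings. Nuclear counts help distinguish junction changes from gaps left by lost cells.

6. Measure the fraction of each cell border covered by VE-cadherin on coded images. Average within each independent isolation, because fields from one preparation are not biological replicates.

7. Compare the groups. If continuity falls specifically in the induced mutant wells, conclude that these cultured lymphatic endothelial cells need Efnb2 within their own population, and proceed without breeding another driver line.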